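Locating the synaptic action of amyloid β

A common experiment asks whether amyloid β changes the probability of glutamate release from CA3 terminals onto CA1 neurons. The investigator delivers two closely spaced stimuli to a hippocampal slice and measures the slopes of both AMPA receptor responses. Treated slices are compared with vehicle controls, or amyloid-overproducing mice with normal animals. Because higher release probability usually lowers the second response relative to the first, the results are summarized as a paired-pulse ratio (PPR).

An unchanged PPR does not establish that release is normal. Oligomers at 10–20 nM can enhance release, about 400 nM can depress it, and mouse models differ in direction. The ratio also depends on receptors. If the first pulse normally desensitizes some of them, oligomers that desensitize them in advance would push PPR upward, offsetting the fall caused by greater release.

The most important step is therefore to compare the groups by FM1-43 unloading or pHluorin imaging. Both bypass postsynaptic receptors and deserve more weight when they conflict with PPR.

Cyclothiazide blocks desensitization, but it can also affect release and inhibition, so the following procedure provides only supporting evidence.

1. Apply 100 µM cyclothiazide to both groups with equal solvent and exposure time. Keep time-matched slices without it to distinguish its effect from drift.
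2. Let responses settle for at least 10 minutes, and check for population spikes as they grow.
3. Collect baseline pairs at several intervals, including 25 and 50 ms.
4. Add oligomers or vehicle with cyclothiazide still present, and record again after 30 minutes. For transgenic mice, use wild-type littermates as controls, with both in the drug.
5. Calculate PPR = mean second slope / mean first slope, and compare its change between groups. A lower ratio with a larger first response points to increased release, and the reverse points to decreased release.
6. In separate slices, add cyclothiazide after oligomers or vehicle. Estimate bias as ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change caused by cyclothiazide, and test this interaction directly. Masking predicts a positive value, with a rising ratio in controls but little ratio change and more response growth in treated slices.

The masking explanation has not been replicated, and cyclothiazide's effect on control PPR varies among laboratories. Check your own controls: if their ratio does not rise, your data do not support masking. Some null results will be real, but when PPR is the only evidence, report that altered release remains possible.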